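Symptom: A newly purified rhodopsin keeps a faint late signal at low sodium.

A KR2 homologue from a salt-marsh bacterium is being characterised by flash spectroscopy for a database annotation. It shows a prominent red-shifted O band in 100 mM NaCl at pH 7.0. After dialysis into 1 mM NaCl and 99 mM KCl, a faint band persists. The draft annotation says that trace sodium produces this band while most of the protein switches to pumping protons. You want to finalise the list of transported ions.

The dialysis buffer contains nearly 100 mM potassium, enough for a weak substrate to matter. KR2 pumps potassium weakly and forms a little O with it, whereas 1 mM sodium alone yields almost none at neutral pH. Your homologue may do likewise.

1. Make the essential control, 1 mM NaCl plus 99 mM chloride salt of N-methyl-D-glucamine (NMG), a cation too bulky to be pumped.
2. Record all three buffers at equal pH, ionic strength and protein concentration. Assign the KCl sample's excess over NMG to potassium, and check by exchanging NMG for potassium stepwise at fixed sodium.
3. Confirm transport by whole-cell voltage clamp. Vary the pipette solution, because an outward pump draws its substrate from inside. If currents are tiny, add membrane trafficking signals at both termini.
4. Fit the decay after light-off with two exponentials. From their amplitudes and time constants, calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, adding a substrate should increase stationary current and shorten τ.
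5. Test protons directly by varying intracellular pH from 6 to 9 at low sodium, with a known proton pump as a positive control. An unchanged stationary current argues against proton pumping. Current lost in an acidic bath without slower kinetics may reflect inactivation.
6. Compare spectra with flash-induced currents at the same sodium and pH. Weight each decay component by its charge, Aτ, since a small, slow component can carry much of the total.

Withhold the proton annotation unless the currents support it. In KR2, alkaline pH can restore O at low sodium with little change in current kinetics, so O amplitude is a poor guide to transport.

This guidance rests on one pump, and other laboratories report mixed results, so test each point in your protein. Residual sodium may matter at alkaline pH, and proton transport with very high affinity remains possible.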